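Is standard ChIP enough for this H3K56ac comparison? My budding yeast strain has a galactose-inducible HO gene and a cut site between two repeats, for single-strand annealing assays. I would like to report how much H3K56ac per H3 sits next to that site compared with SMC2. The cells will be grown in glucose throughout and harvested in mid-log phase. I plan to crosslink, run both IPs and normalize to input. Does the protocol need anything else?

ChIP reports the acetylation present at the moment of fixation, after deacetylases have had their effect. That becomes a problem when you use H3K56ac to detect new histones arriving at an HO break repaired by single-strand annealing. There, sirtuins keep the mark from accumulating, and seeing the brief rise takes a closely sampled time course with and without nicotinamide.

Your cells stay in glucose, so HO is repressed and you are not following a break. You are asking how much of the mark unperturbed chromatin carries, and normal deacetylation is part of what sets that amount. Adding a sirtuin inhibitor could change the very level you want to report.

Take the H3K56ac IP, the total H3 IP and the input from the same chromatin preparation. For each locus, calculate (H3K56ac IP/input)/(H3 IP/input), and compare the two loci across independent cultures, with your usual background and antibody specificity controls. Describe the result as the steady-state level of H3K56ac per H3. Go ahead with standard ChIP and no inhibitor.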